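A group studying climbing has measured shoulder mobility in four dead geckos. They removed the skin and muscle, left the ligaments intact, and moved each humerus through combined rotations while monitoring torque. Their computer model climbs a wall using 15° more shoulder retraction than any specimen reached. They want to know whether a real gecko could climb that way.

Write each recorded limit as typical living capacity, plus individual deviation, plus dissection effects, minus travel left untested to avoid damage. Dissection adds mobility, but the other terms can outweigh it. The result therefore need not bound living motion, even with matched axes.

Individuals can differ by tens of degrees, and ordinary locomotion can overshoot a small sample by roughly 20°, although that figure is thinly supported and may not transfer to geckos. It follows that 15° alone cannot exclude this climb. Compare it with shoulder poses from X-ray video of climbing geckos.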